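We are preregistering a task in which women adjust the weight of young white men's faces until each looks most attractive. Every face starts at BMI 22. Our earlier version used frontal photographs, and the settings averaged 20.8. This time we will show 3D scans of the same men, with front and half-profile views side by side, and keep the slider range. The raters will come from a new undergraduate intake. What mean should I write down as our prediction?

Predict about 22.2, which is your photographic mean plus 1.4 BMI units, and do not predict slimming. Men's faces tend to be set heavier in two-view 3D than in frontal photographs, even with identical men and slider limits, so copying 20.8 would probably miss. A new intake of similar raters should matter very little. The allowance rests on thin evidence and its cause is unknown. Check it by having the same women adjust both formats in randomized blocks, averaging their 3D-minus-photograph differences, and testing each format against 22 separately.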